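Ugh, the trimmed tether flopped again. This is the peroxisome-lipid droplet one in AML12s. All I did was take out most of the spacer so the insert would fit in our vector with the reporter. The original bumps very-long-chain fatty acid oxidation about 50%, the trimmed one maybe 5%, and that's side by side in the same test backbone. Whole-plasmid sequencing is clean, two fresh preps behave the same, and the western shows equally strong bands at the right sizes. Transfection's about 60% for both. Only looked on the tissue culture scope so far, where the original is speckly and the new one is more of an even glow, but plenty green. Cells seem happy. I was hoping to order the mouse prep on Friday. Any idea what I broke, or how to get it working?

Trimming probably broke targeting, which equal western bands can't rule out. An even glow with intact protein suggests that the anchors are now too crowded to fold or bind, or can't span the gap.

1. Compare both by confocal with peroxisome and droplet markers after overnight oleate (100 to 200 µM). Cytosolic signal means failed targeting, while labelling of just one organelle suggests inadequate reach or one blocked anchor. Check where the peroxisomes sit too, since a spacer change may also shift them.

2. For either targeting fault, restore the spacer and save space elsewhere, by swapping the reporter for an HA tag or using a smaller promoter or polyA. If it's AAV, aim for 4.7 kb or less, including ITRs.

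3. If the reporter is essential, try intermediate spacers or deliver it separately.

Hold Friday's order unless the final construct gives both puncta and the oxidation boost.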